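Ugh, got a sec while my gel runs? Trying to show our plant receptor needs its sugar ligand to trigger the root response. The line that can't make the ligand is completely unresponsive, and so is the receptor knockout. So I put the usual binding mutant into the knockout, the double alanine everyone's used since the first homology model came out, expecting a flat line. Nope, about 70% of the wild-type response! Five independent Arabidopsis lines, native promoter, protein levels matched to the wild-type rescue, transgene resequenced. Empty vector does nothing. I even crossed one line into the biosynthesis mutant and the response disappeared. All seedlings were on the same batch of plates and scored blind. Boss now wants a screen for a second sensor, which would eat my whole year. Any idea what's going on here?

My bet is that the double alanine still binds the sugar. Your controls show the response needs both the ligand and your transgene, but nothing shows that binding is gone. A homology model can pick the wrong residues, and even a real drop in affinity can leave 70% of the response if the endogenous ligand is near saturation. Check whether anyone ever measured binding for this mutant.

The quickest test uses the cross you already have. If feeding the sugar restores the response, run a wide dose series in half-log steps, alongside the wild-type receptor in the same ligand-free background. A right-shifted curve points to weakened binding, while a similar EC50 suggests those residues hardly matter for it.

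Then compare the purified wild-type and mutant binding domains by ITC or MST. If the mutant binds, choose new residues using conservation and a current structure or AlphaFold model. Try bulky substitutions that block the pocket, and confirm folding, localization and loss of binding before repeating the rescue.

I'd ask your boss for a month or two for this first. If the mutant really can't bind at physiological concentrations, a co-receptor supplying the binding site becomes plausible, and I'd try IP-MS before a screen. An independent sensor fits poorly, since your knockout is completely unresponsive.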